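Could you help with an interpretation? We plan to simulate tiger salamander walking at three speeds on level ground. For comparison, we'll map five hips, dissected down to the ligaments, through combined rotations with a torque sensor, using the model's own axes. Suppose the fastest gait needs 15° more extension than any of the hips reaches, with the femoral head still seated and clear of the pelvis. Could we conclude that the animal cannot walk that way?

Consider where your boundary comes from. It is the furthest that a few prepared specimens were moved, and you would be applying it to other individuals, alive.

A sampled extreme tends to fall short of what is possible. Even with unbiased measurement, a new individual beats the maximum of five others one time in six. Gentle handling and the way specimens are mounted may narrow the range further.

Your five hips are that sample, so the likely error is to call a usable gait impossible. Removing muscle does loosen a joint, but it doesn't guarantee that your measurements enclose living motion.

Ordinary salamander walking can exceed ligament-only hip extension by about 20°, even with methods as careful as yours, and cadavers can differ among themselves by over 40°. The evidence is thin and the cause unresolved, so 20° is no standard allowance, but your 15° cannot alone exclude the gait.

Tabulate each hip's endpoints, then leave out each in turn and see how far it exceeds the rest. If the gait's excess is comparable, report that it lies 15° beyond your sampled range, and is neither excluded nor confirmed. To decide, compare the whole stride with bone poses from living salamanders, ideally in biplanar X-ray video.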